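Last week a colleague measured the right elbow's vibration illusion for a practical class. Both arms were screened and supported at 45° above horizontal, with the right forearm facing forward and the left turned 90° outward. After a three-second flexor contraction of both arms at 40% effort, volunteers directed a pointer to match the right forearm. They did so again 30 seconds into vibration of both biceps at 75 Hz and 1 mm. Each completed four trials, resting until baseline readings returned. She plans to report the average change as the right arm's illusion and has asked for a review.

Vibration of the opposite biceps matters when the forearms lie parallel in front of the body. In that arrangement it trims the judged arm's illusion by roughly a fifth, probably because the brain uses the difference between the limbs' spindle signals. Here the left forearm was turned 90° outward at the same elevation, where that influence is negligible for her purpose. Her ordinary before-and-during analysis is appropriate, and she can proceed as follows.

1. Express every pointer reading in degrees above horizontal. A forearm that feels more extended will then give a smaller number.

2. Pair each vibrated judgement with the baseline from the same trial. Using the support's true angle instead would mix a volunteer's habitual pointing error into the illusion. The contraction before each baseline has already given the spindles a consistent starting state.

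3. Look over the successive baselines as a routine quality check. The illusion can linger after the motors stop, but her practice of resting until the readings returned should have dealt with that.

4. Subtract the vibrated judgement from the baseline judgement for each trial. A positive value means that the elbow felt straighter during vibration.

5. Average the four values for each volunteer. Repeats from one person are not independent, so the sample size is the number of volunteers.

6. Report the mean of those individual averages with its 95% confidence interval. This is the mean ± t × s/√n, where s is their standard deviation, n is the number of volunteers, and t is the critical value for n − 1 degrees of freedom. If she wants a significance test, a one-sample t-test against zero will serve.

7. Describe the arm positions, contraction and vibration settings so that the class can reproduce them.

She needs no extra conditions and no correction for the left arm. The average change can be reported as she intended.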